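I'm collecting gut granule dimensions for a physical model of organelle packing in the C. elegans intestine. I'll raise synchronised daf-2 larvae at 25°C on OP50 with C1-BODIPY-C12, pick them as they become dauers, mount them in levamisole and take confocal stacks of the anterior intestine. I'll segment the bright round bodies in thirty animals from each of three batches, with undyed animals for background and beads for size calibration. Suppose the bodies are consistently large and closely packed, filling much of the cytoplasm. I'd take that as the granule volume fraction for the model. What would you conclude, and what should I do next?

Large, crowded, BODIPY-bright bodies in these animals would most likely be lipid droplets, so I would not take their volume as the gut granule fraction. C1-BODIPY-C12 is a fatty acid analogue that enters stored neutral lipid as well as accumulating in gut granules, which are lysosome-related organelles. Larvae with the daf-2 mutation entering dauer at 25°C store a great deal of intestinal fat. Both compartments can look round and bright, and filling much of the cytoplasm is just what I would expect of droplets. I am fairly confident of substantial mixing, although I cannot predict the proportions.

Your controls would not separate them. Undyed animals show how much signal comes from the dye, but not which organelle holds it. Beads calibrate size, and agreement across three batches would be equally good if you were measuring the wrong compartment every time. Optical blur could merge neighbours and inflate the volume somewhat, but your beads let you judge that. Levamisole is unlikely to create such bodies during a brief mount, and picking at dauer entry limits variation from fat depletion.

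The distinction matters physically, because your model would assign the size and abundance of oil droplets to a different organelle. Gut granules could occupy a small fraction of the cell while still being tightly confined by the surrounding fat.

Before collecting the full set, cross a red-tagged gut granule membrane marker, such as PGP-2::mCherry, into daf-2 and image one batch of BODIPY-fed dauers with sequential channels. Segment granules from the marker outlines, whether or not they contain dye, and treat unmarked BODIPY bodies as probable lipid droplets. Once the outlines prove resolvable, complete your three batches that way and give the model the marker-defined volume as its granule fraction. Until then, your number describes only the space occupied by BODIPY-labelled bodies.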